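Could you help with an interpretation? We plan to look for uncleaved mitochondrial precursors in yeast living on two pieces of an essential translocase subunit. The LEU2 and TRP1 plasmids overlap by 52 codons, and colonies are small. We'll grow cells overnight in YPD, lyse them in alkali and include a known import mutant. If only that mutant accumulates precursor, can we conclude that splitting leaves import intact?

An insensitive antibody would be the usual objection, but your mutant would answer it. My concern is that a costly alteration passes through growth without being rechecked. Whichever cells carry least of the cost tend to inherit the culture. Edited mammalian cells can dwindle this way, probably outpaced by neighbours that absorbed less toxic delivery reagent.

Your fast growers would be cells that rejoin the gene, probably through the overlap. They would process precursors normally, making the split look harmless, so that conclusion wouldn't be safe.

Keep both markers selected at every stage, because staying alive doesn't require staying split. Whole protein can reappear in a single nonselective night, and continuous selection can keep it undetectable. Regrow from an early stock in synthetic glucose medium lacking leucine and tryptophan. Probe for both pieces beside a full-length control, and interpret only lysates without the intact subunit.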